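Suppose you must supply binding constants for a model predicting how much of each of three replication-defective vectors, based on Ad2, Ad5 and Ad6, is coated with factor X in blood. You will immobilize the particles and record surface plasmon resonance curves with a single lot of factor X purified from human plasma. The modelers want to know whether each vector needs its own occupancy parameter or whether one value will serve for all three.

**Does using one lot make the three inputs comparable?**

Not necessarily. Commercial plasma-derived factor X can disturb these measurements on certain adenovirus types, so the model could inherit a false difference. Trace factor Xa is a possible cause. The evidence is brief and doesn't establish which types suffer or how large the error is.

**What should you do before supplying constants?**

Incubate one portion with the irreversible Xa inhibitor GGACK, at 125 µM final, for 30 minutes on ice. Mock-treat another. Dialyze them separately at 4°C into HEPES-buffered saline with calcium and magnesium, measure their concentrations at 280 nm, and inject each repeatedly over fresh surfaces of all three vectors. The mock portion matters because the treatment's benefit and its effect on binding are unproven.

**Which values go into the model?**

Use well-fitted constants from stable, matching curves. If only treated protein behaves, use it for all three vectors. If both portions misbehave, investigate residual protease, aggregation and the surface. If they are stable but disagree, mark that affinity unsettled and don't use it to justify a separate parameter.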